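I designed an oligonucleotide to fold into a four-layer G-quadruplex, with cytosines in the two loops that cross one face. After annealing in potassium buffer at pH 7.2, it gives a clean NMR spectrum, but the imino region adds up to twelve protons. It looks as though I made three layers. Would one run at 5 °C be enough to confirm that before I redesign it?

No, vary the pH instead. A stacked C•C pair gaining and losing a proton can hide all four iminos of the adjoining quartet, and chilling may not slow the loops enough.

Without reannealing, record your folded sample at 25 °C from pH 4.5 to 9.4, including 5.0 and 5.8. Where intensity is greatest, divide one conformer's Hoogsteen imino area by four times its one-proton area to count layers. Not every fold behaves this way, and some refold, so apply that count at pH 7.2 only if the aromatic fingerprint and conformer ratios hold.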